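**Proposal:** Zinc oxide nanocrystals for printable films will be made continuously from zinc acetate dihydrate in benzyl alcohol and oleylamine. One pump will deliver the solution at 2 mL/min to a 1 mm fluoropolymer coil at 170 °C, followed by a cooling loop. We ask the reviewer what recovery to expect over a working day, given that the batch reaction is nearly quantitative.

**Review:** This moves a precipitation from a roomy vessel into a confined one. A crust that is harmless on a flask wall can close a capillary. I suspect that zinc oxide will build up in your coil, making a forecast based on batch yield too optimistic.

Ceria in these solvents clogs as a single stream, but flows when accompanied by water that boils in the line. Propulsion by steam is the probable reason. I recommend testing that here: introduce water at 1.5 mL/min through an unheated T, fit no pressure regulator, and anchor the outlet in a shielded, vented receiver in the hood.

So much water could change how zinc oxide grows, so compare size and shape with batch particles. Promise a daily figure only after hourly collections show constant recovery, since long runs are unproven even for ceria.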